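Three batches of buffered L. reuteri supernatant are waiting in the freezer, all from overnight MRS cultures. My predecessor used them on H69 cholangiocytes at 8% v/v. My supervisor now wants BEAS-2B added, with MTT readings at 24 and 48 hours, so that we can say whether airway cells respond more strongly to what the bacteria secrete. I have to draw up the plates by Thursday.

What would 8% do without any bacterial products in it? Plain MRS can take away half the BEAS-2B signal at about 3% in a day, roughly a tenth of what H69 needs. I could end up reporting broth sensitivity as an airway response. Buffering won't fix that, and an 8% control would leave me dividing one collapsed signal by another.

So the broth titration comes first. I'll mix 80 µL of pH-matched MRS with 1,920 µL of medium, then carry 1 mL into 1 mL six times to reach 0.0625%. The supernatants get identical treatment. H69 needs these low doses too, with 8% retained only for reference.

Viability will be 100 × (treated − blank)/(untreated − blank). My cutoff is the highest broth dose that keeps both lines near 90%. It could be under 1%, and lower still at 48 hours. The evidence behind those expectations is narrow, so I'll measure both times at our own seeding density and serum level.

Within the cutoff, I'll compare supernatant-to-broth viability ratios. If the two curves coincide, I'll report that no additional bacterial toxicity was shown.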